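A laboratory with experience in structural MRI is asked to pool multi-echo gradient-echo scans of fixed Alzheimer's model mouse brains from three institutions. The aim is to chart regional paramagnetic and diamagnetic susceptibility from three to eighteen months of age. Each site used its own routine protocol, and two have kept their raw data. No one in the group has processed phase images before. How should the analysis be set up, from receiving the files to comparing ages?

Reprocess the raw data through one pipeline at one resolution, and estimate age effects within each site before pooling. First tabulate age against site, because no statistical correction can separate them if each institution scanned different ages.

- Request unfiltered magnitude and phase for every echo, with echo times, TR, flip angle, field strength, voxel size, field direction and coil combination method. Record mouse line, sex, fixation time, immersion fluid and temperature.
- Ask the third site whether magnitude and phase images survive. Without phase, it can contribute R2* and volumes. Any finished susceptibility maps belong in a separate replication analysis.
- Convert to NIfTI and pilot one brain per site, checking that phase is in radians and that voxel sizes and orientation are correct.
- Crop k-space to a common resolution before phase processing, keeping the field of view. In fixed amyloid-bearing cortex, coarser voxels blur plaques and can lower DECOMPOSE's diamagnetic magnitude while raising its paramagnetic component, mimicking extra iron. Resampling finished maps won't match this bias. Its size may vary with region and pipeline, so measure it by reprocessing a few of the finest scans, young and old, at several voxel sizes.
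- Use an established package such as SEPIA. ROMEO unwrapping, V-SHARP background removal and iLSQR inversion are a reasonable start. Scale the human defaults to mouse dimensions, match filter sizes in millimetres, and mask out bubbles.
- Separate the sources with DECOMPOSE, which needs only gradient-echo data, ideally five or more echoes over comparable ranges. Chi-separation is an alternative where R2 maps exist. With too few echoes, settle for net susceptibility and R2*.
- Register magnitude images to a study template and the Allen atlas with ANTs, erode the labels slightly, and use one reference throughout. The whole-brain mean is practical but can drift with age, so check a second reference.

Before batch processing, confirm that the corpus callosum is diamagnetic relative to cortex, since phase sign conventions differ. An afternoon with an experienced QSM researcher is well spent at this stage.

For each region, model one value per animal against age, genotype, their interaction, sex and site, allowing for curvature and controlling the false discovery rate. Treat site as a fixed effect, as there are so few. Wild-type controls are needed to distinguish disease from ageing, because myelin and iron both change normally. If possible, circulate three to five brains among the scanners to measure site differences directly.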